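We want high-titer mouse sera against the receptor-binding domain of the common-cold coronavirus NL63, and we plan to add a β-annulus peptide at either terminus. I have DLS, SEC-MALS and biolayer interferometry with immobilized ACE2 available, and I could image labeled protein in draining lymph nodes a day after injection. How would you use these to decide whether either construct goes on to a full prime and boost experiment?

A fusion of this kind can register as predominantly monomer by DLS and SEC-MALS while eliciting much better titers and neutralization than the plain antigen. That is established in mice for one viral domain, so test yours directly, even if you see no particles.

Your other assays can reveal differences that sizing misses, namely slightly slower receptor dissociation and longer lymph node retention. However, the fusion's node signal can lag on day one and lead on day three, so add the later time if you image. Neither assay is validated for ranking constructs.

1. Retain both constructs if they are pure, soluble and folded. Stop at affinity purification, without cutting out the monomer peak.
2. Prepare unfused domain with the same boundaries, tags, purification and endotoxin level.
3. Prime and boost about six mice per protein at equal dose in the same adjuvant, assaying titers and neutralization after each injection.
4. Adjust and repeat if fusion and control both fail, plateau or scatter badly.

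Whether this beats other screening policies is unknown, and it needs more mice. Discard a construct when the sera rule out a useful improvement, and adopt a clear winner once a fresh batch confirms it.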